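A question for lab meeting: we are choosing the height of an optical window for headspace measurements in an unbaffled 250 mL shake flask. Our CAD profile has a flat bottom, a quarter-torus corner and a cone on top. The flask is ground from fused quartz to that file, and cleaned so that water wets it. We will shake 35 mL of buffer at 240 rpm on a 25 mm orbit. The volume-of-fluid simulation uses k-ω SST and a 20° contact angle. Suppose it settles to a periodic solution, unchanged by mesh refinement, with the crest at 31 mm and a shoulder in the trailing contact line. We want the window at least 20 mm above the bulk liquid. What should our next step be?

Let us first see whether 31 mm makes physical sense. At 240 rpm the flask orbits at about 25 radians per second, and with a radius of 12.5 mm that gives an acceleration of roughly 0.8 g. Effective gravity therefore tilts by nearly 40 degrees. The 35 mL, which would lie less than a centimetre deep at rest, should gather against the wall and climb a few centimetres. The prediction is reasonable.

Could the liquid fall out of phase with the shaker and behave quite differently? That is mainly a concern with viscous liquids or with orbits that are small for the flask. A watery buffer on this orbit should circulate regularly, as your periodic solution does.

The shoulder deserves a thought next. Mesh independence argues against a grid artefact, but the feature could come from the contact line crossing the junction between torus and cone. If you were using a blown flask with a different corner, I would question whether the simulation represented it. Your quartz is ground to the same file, however, so any effect of that junction belongs in the real flask too. Smoothing the CAD profile would make the model less faithful, and the shoulder lies below the crest anyway.

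The contact angle and turbulence model are both approximations. Twenty degrees is sensible for wetted quartz, and capillary effects act over about 3 mm, so I would expect an error there to move the edge by a few millimetres at most. The turbulence model affects dissipation more than the crest height, which is set largely by gravity, rotation and volume. A wetting film will remain where the liquid has swept, but it should not reach a window 20 mm higher.

I would accept the simulation and specify the window with its lower edge 55 mm above the inside floor, using the same datum as the crest. That gives your 20 mm clearance plus 4 mm for model error. Before fitting it, film one run at the intended fill and speed against a scale, including start-up. I am fairly confident that the bulk liquid will stay below 35 mm.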